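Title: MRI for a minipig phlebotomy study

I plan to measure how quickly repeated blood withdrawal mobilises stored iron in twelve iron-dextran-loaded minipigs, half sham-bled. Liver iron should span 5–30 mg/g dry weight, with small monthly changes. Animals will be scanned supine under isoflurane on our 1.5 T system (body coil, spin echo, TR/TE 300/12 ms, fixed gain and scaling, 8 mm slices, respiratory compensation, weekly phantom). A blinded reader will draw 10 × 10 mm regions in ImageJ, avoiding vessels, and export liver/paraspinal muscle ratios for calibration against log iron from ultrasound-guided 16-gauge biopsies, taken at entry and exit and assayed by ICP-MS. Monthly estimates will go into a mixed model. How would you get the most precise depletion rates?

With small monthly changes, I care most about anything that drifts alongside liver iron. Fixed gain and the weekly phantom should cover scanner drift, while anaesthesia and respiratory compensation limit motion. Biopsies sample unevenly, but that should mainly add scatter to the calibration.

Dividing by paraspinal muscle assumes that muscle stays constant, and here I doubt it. Even if the tissue never changes, its measured signal will vary between scans. Muscle has a long T1 and gives a weak signal at TR 300 ms, so noise and region placement can move it appreciably. All of that passes into the iron estimate.

Would the division remove more error than it adds? It could if scanner, coil or gain varied, but all are constant here, and the phantom will reveal drift. The ratio therefore risks being less precise than its numerator, which matters when monthly changes are small.

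I would have the reader export liver and muscle means separately, and fit ln(iron) = a + b × liver signal as the primary calibration. I would then compare its errors with the ratio's, predicting each pig's biopsies from the other animals, and use the muscle reference for the monthly estimates only if it lowers the error. This needs no extra scans.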